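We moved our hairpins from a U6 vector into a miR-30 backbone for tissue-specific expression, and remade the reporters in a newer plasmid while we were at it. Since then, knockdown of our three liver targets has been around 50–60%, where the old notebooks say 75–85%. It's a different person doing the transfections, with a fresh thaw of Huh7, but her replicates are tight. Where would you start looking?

I'd start with the miR-30 construct. A tissue-specific Pol II promoter usually makes much less guide RNA than U6, and a similar drop across three targets fits that. There are four possibilities worth considering, likeliest first.

1. The hairpin dose is lower. Liver promoters can be modest in Huh7, and slower to get going than the reporter's promoter. Try hairpin to reporter ratios of 3:1, 10:1 and 20:1 at constant total DNA, and read at 72 hours as well as 48. If the same cassette works from CMV or EF1a, the promoter is limiting.

2. The guides transferred poorly. Drosha and Dicer may now cut in a different register, shifting the seed, and good U6 guides are often mediocre in miR-30. Check each guide's position against the backbone's design rules, and consider miR-E, which is processed more efficiently.

3. The new reporter reads differently. A stronger promoter, a more stable reporter protein or a target further from the stop codon can all reduce apparent knockdown. Compare the maps, and try fivefold less reporter. If short inserts were replaced with long ones (about 1.5 kb or more) behind GFP, retest each site on a 400–650 bp fragment directly after the stop codon.

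4. The cells or transfection have changed. Tight replicates show consistency, but delivery could be consistently lower, and Huh7 stocks vary in liver gene expression. Check transfection efficiency and mycoplasma, and give the thaw two or three passages.

One plate should separate most of these. For one target, have her cross the old and new hairpin vectors with the old and new reporters, each with a non-targeting control in the matching backbone. If old with old gives 75–85%, she and the cells are cleared, and you can see which new plasmid brings the loss. If it doesn't, check the cells and the old protocol, including how knockdown was calculated.

Before rebuilding, measure the endogenous transcripts in sorted or selected cells, since that is the result you need. If they are also only halved, screen four to six new guides per gene, designed with SplashRNA, in miR-E.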